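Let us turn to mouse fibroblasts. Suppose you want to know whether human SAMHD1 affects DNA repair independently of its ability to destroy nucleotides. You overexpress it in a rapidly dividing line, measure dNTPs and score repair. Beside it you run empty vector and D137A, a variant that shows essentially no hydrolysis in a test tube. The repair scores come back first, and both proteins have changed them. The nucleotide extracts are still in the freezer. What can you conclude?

It is tempting to say that hydrolysis is unnecessary. But ask what D137A actually breaks. It damages the site that switches the enzyme on, while the catalytic machinery remains. Overexpress such a protein in cycling cells and it can still lower dNTPs, leaving them somewhere between empty vector and wild type. Perhaps abundance or cellular GTP helps it along, but we do not know.

So you need a mutant with a broken catalytic site. Add D207N, match its expression to the others, and make that your null.

Then measure the pools. For each dNTP, divide vector minus mutant by vector minus wild type. Zero means that the mutant depleted nothing, and one means that it depleted as much as wild type. Repeat across independent transfections. If D207N sits near zero and still changes repair, you have evidence for a role beyond hydrolysis.

I should warn you that labs have had mixed results, and a pattern from human cells may not carry over to mouse cells. Thaw those extracts and check.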